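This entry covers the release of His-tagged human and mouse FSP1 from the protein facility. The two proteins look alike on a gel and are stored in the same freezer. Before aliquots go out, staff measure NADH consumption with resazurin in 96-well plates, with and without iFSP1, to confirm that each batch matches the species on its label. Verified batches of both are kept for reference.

1. Titrate iFSP1 against both references under release conditions, because its human specificity in cells does not make purified mouse FSP1 resistant. Expect IC50 values around 0.33 μM (human) and 13 μM (mouse).
2. Test batches at √(IC50 human × IC50 mouse), about 2 μM, because this separates them best: roughly 14% versus 86% activity remains.
3. Never require resistance at 30 μM, because good mouse enzyme loses about 70% there.
4. Set non-overlapping limits from your own curves and repeated reference runs, because these figures come from one laboratory.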